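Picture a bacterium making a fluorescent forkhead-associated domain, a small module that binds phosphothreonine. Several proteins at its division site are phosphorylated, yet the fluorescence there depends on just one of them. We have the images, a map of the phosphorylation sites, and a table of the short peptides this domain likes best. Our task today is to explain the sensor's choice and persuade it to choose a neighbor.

Most of you would trade the motifs, starting with the third residue after the phosphothreonine. But the sensor meets an entire protein. Even with both chimeras phosphorylated, the old partner can go on recruiting while the neighbor attracts nothing detectable.

So look farther out. Model the domain with each complete phosphoprotein, and compare interfaces and predicted aligned errors, because a good overall score will not identify the partner. Find a contact that only the true target makes. Then break it from the target's side, from the sensor's side, and from both. You are looking for less septal signal with either change and less again with the two together. Check phosphorylation, sensor level and aggregation, since each can fool you.

Keep a second explanation alive as well. One protein may offer most of the phosphothreonine within reach. Suspect this when domains with different tastes all settle on it.

The evidence for both ideas is still slim, and neither gives us a proven way to redirect a sensor. Believe a new signal only when removing the kinase or the new threonine abolishes it.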